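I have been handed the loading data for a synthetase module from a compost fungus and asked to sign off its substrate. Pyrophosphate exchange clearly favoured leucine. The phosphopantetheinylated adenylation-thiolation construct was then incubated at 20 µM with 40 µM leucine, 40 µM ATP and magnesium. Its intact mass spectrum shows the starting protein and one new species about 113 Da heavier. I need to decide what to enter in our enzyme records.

Could anything be obscuring the shift? With excess substrate, some modules attach several residues, and I would have to cut back the amino acid and ATP to see single loading. Here both were already at two equivalents per protein, and there are no higher multiples, so I can read the spectrum as usual. One leucine should add 131.17 − 18.01 = 113.16 Da, which matches. The exchange result agrees, so I have no silent domain to rescreen with hydroxylamine. I will record leucine as the substrate, with one residue loaded.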